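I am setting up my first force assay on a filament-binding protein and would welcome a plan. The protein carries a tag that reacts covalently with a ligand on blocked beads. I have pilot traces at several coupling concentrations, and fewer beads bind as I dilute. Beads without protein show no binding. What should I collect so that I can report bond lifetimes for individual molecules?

Your most important decision is what counts as an active bead. Accepting any binding is too generous, because even well-blocked beads can bind once and then fall silent. The likely cause is adsorbed protein being pulled free. This overstates activity, may shorten lifetimes, and is invisible in your present control.

1. Alongside your real and protein-free beads, make a mock batch with only the ligand omitted. Use the whole fusion protein, since the tag alone cannot bind filaments, and keep blocking, washing and testing identical.

2. Require at least two separate loaded events per active bead. Beads with just one belong in the number tested and in their own reported category, but contribute no lifetimes. Should mocks meet the standard, improve the washes or require more events.

3. Estimate the event rate k from beads that rebind. Choose a search time T that makes the miss probability, exp(−kT)(1 + kT), small. At three events per minute, two minutes of verified filament contact loses under 2%.

4. Adjust the protein until the active fraction f is roughly 0.1. Calculate the mean occupancy, λ = −ln(1 − f), and the expected share of active beads with multiple molecules, 1 − λexp(−λ)/f, which is around 5%. Add the single-event beads back for a cautious second estimate.

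5. Gather tens of events from each active bead. Any bead showing multistep release still counts toward f, but its lifetimes are excluded. Check the share of such beads against your estimate, as it can be as high as 30% even here.

Before reporting, verify that lifetimes are consistent across beads, activity climbs with concentration, and mocks hardly ever qualify. That last check is essential because the rule has only qualitative support from a single actin-binding protein. Do not use it if force changes your protein irreversibly or rebinding is unobservably slow. Even a bead that passes everything could carry an oligomer.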